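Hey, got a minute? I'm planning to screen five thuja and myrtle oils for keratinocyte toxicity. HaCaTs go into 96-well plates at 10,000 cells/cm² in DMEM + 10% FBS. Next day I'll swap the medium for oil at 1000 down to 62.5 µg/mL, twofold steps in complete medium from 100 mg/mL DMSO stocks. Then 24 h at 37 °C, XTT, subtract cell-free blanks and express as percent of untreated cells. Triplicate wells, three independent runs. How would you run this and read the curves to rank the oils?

Your stocks put 1% DMSO in the top dose, falling to about 0.06% at the bottom, while the untreated cells get none. Could that pass for oil toxicity? Over 24 h, HaCaTs generally tolerate 0.5% well, and 1% usually costs only a modest amount of XTT signal. It won't produce a 50% drop by itself, and all five oils carry the same DMSO at each dose, so it shouldn't reorder them. A matched vehicle series in spare wells will let you put a number on any small dip at the top.

I'd run it as planned, mixing each dilution just before dosing and keeping the oils on separate sealed plates with their own controls, as usual for volatiles. Subtract the blanks, average the triplicates, and fit viability against log concentration for each run. Rank by geometric mean IC50 across the three runs, with the lowest being most toxic, and treat differences within run-to-run scatter as ties. Report any oil that never reaches 50% as having an IC50 above 1000 µg/mL.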